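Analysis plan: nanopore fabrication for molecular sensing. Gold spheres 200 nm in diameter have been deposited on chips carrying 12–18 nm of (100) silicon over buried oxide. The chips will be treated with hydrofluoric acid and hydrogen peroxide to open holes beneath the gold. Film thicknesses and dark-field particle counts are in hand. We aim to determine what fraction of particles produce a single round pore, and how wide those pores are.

Set the peroxide to about 20 mM, with HF near 19 M, before etching any chip. The bath will be freshly mixed water, 49% HF and 30% H2O2 at 160:320:1 by volume. We will not rely on the bulk criterion of an HF-rich bath. At around 0.15 M peroxide that criterion is easily met, yet large particles can travel along the film and cut narrow slits up to micrometers long, probably because oxide blocks their descent.

After protecting exposed backside oxide, we will apply 10–20 µL to a test chip for about 60 seconds. Full HF precautions apply, since small skin exposures can kill.

The evidence for this peroxide level is qualitative, so we will survey SEM fields several micrometers wide before proceeding. If slits appear, we will halve the peroxide at unchanged HF and retest.

Yield will be the number of circular oxide undercuts seen by differential interference contrast, typically 200–300 nm across, divided by the initial particle count. Pore diameters, expected to be 4–5 nm, will come from TEM.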